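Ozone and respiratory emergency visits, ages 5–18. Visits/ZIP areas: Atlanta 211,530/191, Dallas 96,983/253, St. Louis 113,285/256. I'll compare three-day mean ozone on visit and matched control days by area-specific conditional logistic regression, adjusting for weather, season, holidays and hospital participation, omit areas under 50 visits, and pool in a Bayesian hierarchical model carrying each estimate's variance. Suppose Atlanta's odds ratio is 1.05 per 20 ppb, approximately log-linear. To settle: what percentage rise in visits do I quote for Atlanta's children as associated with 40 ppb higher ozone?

I'm turning an odds ratio into a percentage rise in visits, so I need to check what permits that. Conditional logistic regression grew up on matched case-control data, and it estimates a rate ratio when controls represent the person-time producing the cases. Here each child supplies their own control days. That relies on a transient exposure, an abrupt outcome and comparable days. Ozone and emergency visits fit well, given the usual matching within month and weekday, so I can read the odds ratio as a rate ratio.

Pooling also relies on roughly normal area estimates, which explains the 50-visit cutoff. Could that discard enough cases to misrepresent Atlanta? Even 49 visits lost from every one of its 191 areas would total 9,359, or 4.4% of 211,530. With areas averaging about 1,100 visits, the real loss will be much smaller, and those children would need an implausibly different response to move the answer.

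Given log-linearity, doubling the increment squares the ratio, so 1.05² = 1.1025. I would quote about 10% more respiratory emergency visits among Atlanta's 5–18-year-olds associated with 40 ppb higher three-day mean ozone, squaring the odds ratio's interval limits in the same way.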